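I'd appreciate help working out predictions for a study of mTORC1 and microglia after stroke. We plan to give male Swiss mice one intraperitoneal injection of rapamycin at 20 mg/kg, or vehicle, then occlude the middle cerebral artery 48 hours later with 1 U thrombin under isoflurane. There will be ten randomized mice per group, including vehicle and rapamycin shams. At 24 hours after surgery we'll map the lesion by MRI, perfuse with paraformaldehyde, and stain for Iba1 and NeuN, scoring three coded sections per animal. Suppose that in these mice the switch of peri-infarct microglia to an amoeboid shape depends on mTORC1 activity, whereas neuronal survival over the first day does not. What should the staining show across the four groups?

The prediction depends first on whether one injection still inhibits brain mTORC1 between 48 and 72 hours later. Rapamycin enters the brain only modestly, but 20 mg/kg is a large dose, and the drug is lipophilic, binds FKBP12 tightly and leaves tissue slowly. Exposure would have to fall below effective levels around the time of surgery to erase the contrast. Partial recovery is more plausible, and would only soften it. Phospho-S6 staining with Iba1 on spare sections would show how much inhibition remains.

A second concern is mTORC2, whose assembly can be impaired by sustained rapamycin exposure. To change the prediction, this would have to reduce Akt survival signalling enough to kill more neurons or enlarge the infarct. That is unlikely after a single dose, since mTORC2 is much less sensitive than mTORC1 and brain exposure is limited. Any additional effect on microglial shape would complicate attribution, but the assumed mTORC1 dependence already predicts the direction.

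Iba1 also labels infiltrating macrophages, whose round shape could mimic amoeboid microglia. At 24 hours, however, resident microglia should still dominate the peri-infarct Iba1 population, so these cells are unlikely to hide the difference.

Both sham groups should therefore show ramified microglia and intact NeuN staining, apart from any minor reaction at the craniotomy. Vehicle-treated stroke mice should show many peri-infarct Iba1 cells with enlarged bodies and retracted processes, together with marked NeuN loss in the cortical lesion. Rapamycin-treated stroke mice should show fewer amoeboid cells and more retained branching, probably without returning fully to the sham appearance. Total Iba1 cell counts need not fall. NeuN loss should be similar in the two stroke groups, as should MRI lesion volume, so the expected drug effect is a change in microglial shape without neuronal protection.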